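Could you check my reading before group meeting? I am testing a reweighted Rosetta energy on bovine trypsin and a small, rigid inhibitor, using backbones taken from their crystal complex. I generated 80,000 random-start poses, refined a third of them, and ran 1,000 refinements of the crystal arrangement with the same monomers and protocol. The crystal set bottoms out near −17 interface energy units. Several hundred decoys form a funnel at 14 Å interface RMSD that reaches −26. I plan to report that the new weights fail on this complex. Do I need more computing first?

No, you can report the failure now.

Random-start docking misleads when it finds nothing better than the native. The reference begins inside its funnel, whereas a rival is discovered only if a short search happens to land within about 3–4 Å of it. An apparent win may then reflect rivals that were never visited, and you would need replica exchange to look for them before accepting it.

Your search has already reached a well-populated basin nine units below the reference. A clearly deeper non-native basin means failure, whichever search found it. Additional competitors could not remove that one. Both sets also had identical monomers and refinement, and your backbones are the bound ones, so missing backbone movement does not explain the gap.

Go ahead with the usual presentation. Plot interface energy, meaning the complex minus its separated partners, against interface RMSD for both sets. Mark the funnel at 14 Å and state that these weights prefer an incorrect binding mode for this target. Keep those poses for checking your next revision.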